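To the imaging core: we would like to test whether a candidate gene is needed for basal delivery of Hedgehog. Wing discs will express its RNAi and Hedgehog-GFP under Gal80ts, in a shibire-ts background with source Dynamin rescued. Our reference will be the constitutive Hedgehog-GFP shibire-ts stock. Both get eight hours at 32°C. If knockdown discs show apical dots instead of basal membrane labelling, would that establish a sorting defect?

Your groups also differ in how long the reporter has been made. Comparing a long-accumulated pool with a young one can produce a difference in location that gets credited to the treatment.

Here the RNAi would receive credit for something that happens without it. With endocytosis blocked, constitutive Hedgehog collects on basal membranes, possibly owing to its age or amount, whereas Hedgehog induced with the block forms apically biased puncta and no basal layer. An inert hairpin could give your result.

The constitutive stock therefore cannot show where new protein belongs. Please bring a control hairpin in the same Gal80ts background, shifted from 18°C alongside the knockdown, plus uninduced and unblocked discs. We will image the entire depth and lumen every 0.5 µm, and judge the gene by differences between the two induced, blocked groups, provided you confirm that its protein is depleted, since eight hours of RNAi may be too short.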